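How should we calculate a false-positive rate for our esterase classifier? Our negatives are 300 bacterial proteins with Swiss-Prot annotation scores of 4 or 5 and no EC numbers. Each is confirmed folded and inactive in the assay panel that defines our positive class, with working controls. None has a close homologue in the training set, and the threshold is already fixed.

Memorisation of training sequences would be the usual worry, but you have excluded close homologues.

Highly annotated entries without EC numbers do resemble a risky kind of negative set, one in which an omission is taken as evidence. Such sets can conceal real enzymes, so that correct predictions swell the apparent error rate. That happens when the label depends on the database being complete. Your labels come from direct measurement of the activity being predicted, so the empty field carries no weight, and there is no need to grade the other annotations.

Use the ordinary calculation. Score all 300 at your fixed threshold, divide the number flagged by 300, and report that false-positive rate with a binomial confidence interval.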